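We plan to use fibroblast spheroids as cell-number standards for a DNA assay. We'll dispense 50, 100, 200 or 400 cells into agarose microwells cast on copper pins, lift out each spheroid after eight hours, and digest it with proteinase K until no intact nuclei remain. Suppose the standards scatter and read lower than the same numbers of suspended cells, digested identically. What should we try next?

Incomplete lysis would be most people's first suspect, but you are digesting until the nuclei are gone.

I would look at the gap between where you count and where you sample. You count what enters a container, then assay only what gathers at the bottom. Any roughness along the way can hold material back, even on a surface to which nothing sticks chemically.

Your cells must pass gel that has had a metal pin pulled out of it. Those caught in tears stay behind when you lift the spheroid, while your suspended reference keeps its full complement. The standards would read low, and a curve built on them would overstate the cell number of your unknowns.

Demolding can damage agarose enough to strand 10–50% of seeded cells, most of them for days. That range is preliminary, so don't correct by it, but regard each standard's label as an upper bound. Next, count about ten test dispenses from a stirred suspension. Seed labeled cells into several spare wells per casting batch, and image from rim to bottom at eight hours. Subtract the cells outside the aggregate from those delivered, and confirm by counting nuclei in a few spheroids.

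If losses are large or erratic, polishing or coating the pins is unlikely to help. Try shaping the wells with a jet of filtered air while the agarose sets, and repeat the imaging before assigning values to your standards.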